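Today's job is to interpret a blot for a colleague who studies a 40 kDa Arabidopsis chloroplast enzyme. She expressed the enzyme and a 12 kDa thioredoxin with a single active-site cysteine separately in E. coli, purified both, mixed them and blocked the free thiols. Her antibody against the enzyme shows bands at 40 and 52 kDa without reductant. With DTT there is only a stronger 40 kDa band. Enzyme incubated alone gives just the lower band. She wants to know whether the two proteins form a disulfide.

A band near 52 kDa that appears only without reductant would make me cautious in a total leaf extract. There, the Rubisco large subunit dominates that part of the lane and can give extra nonspecific signal when unreduced. These proteins, however, were purified from E. coli. The tube contains no Rubisco, so that explanation cannot apply, and I need no Rubisco depletion or knockout plants.

I can read the blot in the usual way. The upper band requires thioredoxin, its mass matches one copy of each protein, and DTT removes it while restoring the monomer. Together, those observations support a mixed disulfide between the enzyme and thioredoxin.

I will measure both bands in an unsaturated exposure and estimate the linked share as the upper signal divided by the sum of the two. I will call that approximate, since the forms may transfer differently. Then I will tell her that the proteins form a disulfide-linked complex under her incubation conditions, and that she can go on to cysteine substitutions to locate the bond.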